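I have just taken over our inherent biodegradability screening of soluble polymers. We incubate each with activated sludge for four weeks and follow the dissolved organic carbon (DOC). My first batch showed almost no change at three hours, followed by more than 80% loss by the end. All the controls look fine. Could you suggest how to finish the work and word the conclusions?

A quick write-up would call that loss biodegradation, although much of it could be polymer fragments stuck to sludge or glass. Those fragments had yet to form at three hours. Describe your present results as DOC removal, and say that biodegradation was not separated from sorption and could be much lower.

Next, obtain oxygen uptake and DOC from one set of sealed bottles. Use washed sludge, aerated overnight, at 100–500 mg/L and 2.5–4 mg solids per mg polymer carbon. Include CO₂ traps, pressure sensors, replicates, blanks, and reference and toxicity controls. Allow enough headspace oxygen for both polymer and sludge, and incubate in the dark at a constant 22–25 °C for 28 days.

Your biodegradation percentage is 100 × (test oxygen uptake − blank uptake)/theoretical oxygen demand. Expect it to sit somewhat below DOC removal, since cells retain carbon. If it sits far below and under 60%, withhold the claim and examine monomers and residues. How often polymers behave this way is poorly known, so check each one, and mention that the modified procedure is not standardized.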